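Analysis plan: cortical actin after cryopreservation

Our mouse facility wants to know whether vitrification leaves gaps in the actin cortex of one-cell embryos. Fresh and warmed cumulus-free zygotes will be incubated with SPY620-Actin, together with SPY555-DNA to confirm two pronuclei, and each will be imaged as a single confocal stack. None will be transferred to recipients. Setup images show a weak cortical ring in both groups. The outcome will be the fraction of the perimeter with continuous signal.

Weak staining could mimic gaps, so both groups will have the zona pellucida removed before labeling. Although the probes are small, this reportedly makes mouse zygotes much brighter. Embryos will stay in acid Tyrode's only until the zona dissolves, then be washed immediately in KSOM and stained. Exposure will be reset on zona-free embryos, as the setup values may saturate them. Because the evidence is one laboratory's unquantified observation, we will check the gain against intact siblings at equal, unsaturated settings. Brightness differences between those preparations will not be treated as biological.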